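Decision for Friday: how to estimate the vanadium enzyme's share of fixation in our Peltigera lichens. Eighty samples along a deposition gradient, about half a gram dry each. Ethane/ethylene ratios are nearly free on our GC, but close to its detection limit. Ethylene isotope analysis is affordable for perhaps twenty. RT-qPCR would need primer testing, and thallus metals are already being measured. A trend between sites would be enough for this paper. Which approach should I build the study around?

Build it around ethane/ethylene ratios on all eighty, validated by ethylene isotopes on twenty spanning the gradient. Metals support the interpretation but don't measure activity, and I'd skip RT-qPCR.

Before Friday, try six to eight thalli from the gradient's extremes. Rehydrate them overnight, then incubate in small vials with 10% acetylene in the light at 15 to 20 °C, sampling at about 4 and 24 hours. Include acetylene blanks and lichens without acetylene.

If ethane is quantifiable at the low-deposition end, where the V contribution should be greatest, go ahead, keeping nondetects as upper bounds. Otherwise, make isotopes the main measurement, with four samples at each of five sites. Either way, archive headspace from every incubation, plus the source acetylene, so you can choose the twenty afterwards.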